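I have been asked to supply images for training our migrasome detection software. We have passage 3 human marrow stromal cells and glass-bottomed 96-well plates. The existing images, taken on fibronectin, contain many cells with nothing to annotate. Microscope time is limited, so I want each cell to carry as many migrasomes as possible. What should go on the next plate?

I should coat with poly-L-lysine at 5 µg/cm². For a wetted area of 0.32 cm² and a volume of 0.05 mL, that means 5 × 0.32 ÷ 0.05, or 32 µg/mL.

Fibronectin would make sense if crawling were the only source of migrasomes. These cells also make them while staying put, when an edge draws back and leaves fibres behind, and my annotations can use those too. Poly-L-lysine probably grips the fibres better, though I cannot say whether it promotes formation, retention or both.

I will seed thinly, fix with paraformaldehyde at 24 hours and stain with fluorescent wheat germ agglutinin. Each image must include the entire margin of the cell, since fibres may lie on every side.

Support for this coating is limited, so some wells will get fibronectin at 5 µg/cm². Before collecting the full image set, I will count over 50 cells per coating in each of three independent platings and see whether poly-L-lysine consistently gives the higher median.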